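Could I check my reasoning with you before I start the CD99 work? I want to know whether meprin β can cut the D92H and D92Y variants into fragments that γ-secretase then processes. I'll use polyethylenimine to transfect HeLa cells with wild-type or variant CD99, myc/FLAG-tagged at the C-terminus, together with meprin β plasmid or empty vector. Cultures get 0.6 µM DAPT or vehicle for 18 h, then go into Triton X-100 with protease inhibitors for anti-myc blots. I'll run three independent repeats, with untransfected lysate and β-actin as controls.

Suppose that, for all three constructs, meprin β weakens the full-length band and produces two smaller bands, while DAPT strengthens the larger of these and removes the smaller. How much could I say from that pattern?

The anti-myc blot sees only species that keep the C-terminus, so I'd expect full-length CD99, the membrane stub left by shedding, and the released intracellular domain. Could something else give those bands? Untransfected lysate covers antibody background, and empty vector covers endogenous shedding. Cleavage after lysis could make a stub, but it wouldn't explain a smaller band that depends on treating living cells with DAPT. If γ-secretase weren't involved, both fragments should ignore the drug.

I do wonder whether overexpressed meprin β forces a cut that would be rare at natural levels. That would matter for a claim about tissues or rates, and it could hide modest differences between variants. But you're asking whether the variants can be cut, with wild type alongside, so it doesn't undermine the answer.

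I'd therefore read the pattern as you hope. In HeLa cells, D92H and D92Y both undergo meprin β-dependent cleavage, giving a larger fragment that γ-secretase converts into the smaller one. Neither substitution abolishes that sequence. I'd stop short of claiming identical cleavage sites or efficiency, since a shift of a few residues would be invisible, and the blot alone doesn't prove that meprin β makes the cut directly.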